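A control that does part of a treatment's work makes the treatment look weaker. My reading today concerned infected mice given poorly soluble drugs in DMSO and polyethylene glycol. Those solvents can themselves curb bacteria and inflammation, even when injected far from the infection. Vehicle-treated animals then have less disease, and the drug's advantage over them shrinks.

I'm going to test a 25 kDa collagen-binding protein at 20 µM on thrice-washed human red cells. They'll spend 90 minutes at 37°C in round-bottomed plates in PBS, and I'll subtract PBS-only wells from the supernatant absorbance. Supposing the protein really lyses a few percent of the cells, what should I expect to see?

Here too I'm subtracting a vehicle that may move the outcome, and whatever it contributes comes off the answer. PBS corresponds to the solvent, since washed cells can burst in it. One difference is that the solvent acts in both groups of mice, whereas my protein may suppress the background in its own wells, probably by coating surfaces. So I could see too little lysis, none, or even a negative value. How much goes missing depends on my cells and plates.

A result level with PBS wouldn't clear the protein, and the fix is to give the control protein too. I'll define zero with 20 µM bovine serum albumin in the same PBS, adding a 0.5 mg/mL control to match by mass. I'll scale between albumin and full lysis, and list PBS alone separately.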